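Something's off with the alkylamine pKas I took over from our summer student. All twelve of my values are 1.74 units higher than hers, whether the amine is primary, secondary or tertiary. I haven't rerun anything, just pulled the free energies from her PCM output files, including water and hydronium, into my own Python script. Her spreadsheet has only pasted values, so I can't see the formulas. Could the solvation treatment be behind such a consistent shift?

Solvation is very unlikely to be responsible, since you are both using the same output files. The shift matches log10(55.3), which is 1.74, and 55.3 M is the concentration of pure water. My best bet is that she included the water concentration correction and your script doesn't.

For proton transfer from an alkylammonium ion to water, the computed free energies put all four species in the same standard state, whereas the conventional Ka treats water as the pure liquid. You therefore need pKa = ΔG/1.364 - 1.74, with ΔG in kcal/mol at 298.15 K. Leaving off the last term makes every value 1.74 too high, whatever the amine.

You can settle this with one compound:

1. Calculate ΔG by hand from the raw outputs, as G(amine) + G(hydronium) - G(ammonium) - G(water), using 627.51 kcal/mol per hartree, and divide by 1.364.
2. If the result matches your value, your script lacks the correction. Either subtract 1.74 from each pKa or add 2.38 kcal/mol to the free energy of water, but don't do both.
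3. If it matches hers, she omitted the correction and your script applies it with the wrong sign. The corrected values would then be 1.74 below hers and 3.49 below yours.

The other familiar correction, from 1 atm to 1 M, is worth 1.39 units per species and cancels here because there are two species on each side.

Don't decide which formula is right by agreement with experiment. PCM describes hydronium poorly, so even correctly processed values can be many units out. If you need realistic absolute pKas, reference each compound to a similar amine with a measured value, ideally one each for the primary, secondary and tertiary groups, since their solvation errors differ. Water, hydronium and the 1.74 then all cancel, and you can probably pick the references from your existing twelve without running anything new.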